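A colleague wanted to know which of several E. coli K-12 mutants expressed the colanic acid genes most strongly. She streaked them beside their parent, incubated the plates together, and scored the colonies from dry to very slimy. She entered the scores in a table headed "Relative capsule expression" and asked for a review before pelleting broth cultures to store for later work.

The scores are useful descriptions, but the expression ranking should read "undetermined." Sliminess can mainly reflect polymer shed from cells. A mutant that keeps its capsule anchored may look modest while expressing the genes much more strongly.

She should grow cultures in the medium and at the temperature used for her plates, sampling exponential and stationary phases. Anchored capsule can keep cells suspended, so her planned harvest needs a check. She should spin 1 ml at 3,300 × g for 10 minutes and divide mid-depth turbidity by starting turbidity. If much remains, pouring off the liquid would discard cells she needs.

The ranking should come from RT-qPCR of *wza*, with *rprA* as a second readout of Rcs activation, normalized to 16S rRNA and then to the parent. To interpret the colonies, she can estimate the shed fraction by dividing polymer fucose in cell-free liquid by that in whole culture.

She should not simply reverse her table. The evidence covers few strains, and whether strong activation causes anchoring is unsettled.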